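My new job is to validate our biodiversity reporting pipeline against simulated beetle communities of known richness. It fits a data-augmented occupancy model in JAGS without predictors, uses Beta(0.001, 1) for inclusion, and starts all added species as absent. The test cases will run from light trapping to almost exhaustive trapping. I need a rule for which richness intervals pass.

Ordinarily I would rerun high-R-hat fits for longer and suspect scant data. But here the almost exhaustive cases give the worst richness R-hat values, and a longer run can leave them high.

For anything staying above 1.1, I'll add a chain with the added species initially present, match the burn-in, and count richness values by chain. I'll check community occupancy and detection separately. If those converge and all chains hug the observed count apart from short excursions, I'll pass the distribution with its R-hat. Prolonged disagreement or dependence on starts gets logged as sticking, and that interval fails.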